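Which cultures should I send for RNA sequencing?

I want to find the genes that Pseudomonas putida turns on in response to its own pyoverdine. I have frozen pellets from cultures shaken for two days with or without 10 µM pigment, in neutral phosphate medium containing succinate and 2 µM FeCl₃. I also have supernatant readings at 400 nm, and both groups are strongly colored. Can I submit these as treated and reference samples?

I would regrow them, because your reference is already making pyoverdine. With FeCl₃ in this medium, untreated cells can be short of iron, and your treatment supplies it. Sequencing would mix relief from starvation with any specific response, so inducible synthesis genes could appear unchanged or downregulated.

Change the salt to freshly dissolved, filter-sterilized ferrous sulfate. Although Fe(II) oxidizes, 2 µM can maintain repression through two shaken days with no chelator. Add pyoverdine to iron-free medium first, allowing it to bind the metal before a precipitate forms. Follow promptly with 2 mL per liter of 1 mM FeSO₄, then inoculate lightly. Keep a ferric pair for comparison.

Before paying for libraries, calculate new pyoverdine in µM as A400/0.019 minus the supplement, for a 1 cm cuvette. You want a reference that grows with nearly none and a treated culture clearly above it. This behavior is documented in just one strain and medium, so adjust iron to the lowest repressing concentration if necessary. Even then, differential expression alone will not prove receptor signaling.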